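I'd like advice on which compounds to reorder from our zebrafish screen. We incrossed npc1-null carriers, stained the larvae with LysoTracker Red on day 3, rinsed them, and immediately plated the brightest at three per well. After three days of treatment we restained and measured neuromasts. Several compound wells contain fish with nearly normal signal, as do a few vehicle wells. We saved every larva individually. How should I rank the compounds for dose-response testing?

Genotype the saved larvae before ordering anything. Just after staining, mutants are only marginally brighter than their far more numerous siblings, so you probably plated both. A sibling looks like a cured mutant, which could also explain your vehicle wells. Rank provisionally on confirmed homozygotes, then retest with fish selected for dye retention.

1. Stain day 3 larvae and known wild types in 1 µM LysoTracker Red for an hour in the dark, then rinse three times.
2. **Give them two hours in dye-free egg water**, dark and at 28.5°C. Siblings fade during this period while mutants stay bright.
3. Once the wild types are dim, collect larvae whose olfactory placodes, just ahead of the eyes, remain strongly fluorescent. Far more than a quarter passing suggests incomplete washout.
4. Repeat the treatments, including vehicle and a positive control of 2.5 mM 2-hydroxypropyl-β-cyclodextrin.
5. Rank by the reduction in day 6 neuromast signal relative to vehicle.

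Nearly all selected fish should be mutants, but the supporting evidence is limited, so keep genotyping apparent rescues.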